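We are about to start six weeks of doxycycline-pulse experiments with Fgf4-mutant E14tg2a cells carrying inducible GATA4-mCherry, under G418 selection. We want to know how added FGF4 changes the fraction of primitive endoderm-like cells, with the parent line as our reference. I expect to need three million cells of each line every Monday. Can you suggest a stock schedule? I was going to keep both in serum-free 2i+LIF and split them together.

Maintain the mutants in 2i+LIF plus 10% fetal bovine serum from the outset. Bench experience is that they proliferate much more slowly in long-term serum-free 2i+LIF, for unknown reasons, so your shared schedule could leave you well short. Serum is a workable choice, though not shown to outperform alternatives. Bank early, and set splits from each line's own counts. Because serum's effects may linger, give the parental cells used as controls the same exposure. Move both into serum-free medium by Sunday, at least a full day before each Monday's experiment.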